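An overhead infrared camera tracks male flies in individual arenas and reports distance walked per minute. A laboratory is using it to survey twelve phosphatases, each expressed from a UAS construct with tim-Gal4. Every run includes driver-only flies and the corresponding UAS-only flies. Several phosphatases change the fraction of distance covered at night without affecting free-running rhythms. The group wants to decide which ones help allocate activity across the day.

A camera measures the same behavior as a beam monitor, so it inherits the same ambiguity. Driving even an unrelated protein with tim-Gal4 can alter day/night activity while period and rhythm strength remain normal.

Let the shift of candidate k from its parents be a + s(k), where a comes from expressing a protein and s(k) depends on which protein it is. Neither parent makes a driven protein, so a never cancels. If it is appreciable, many candidates can look like hits even when every s(k) is zero, and repeating the survey will reproduce them. An unrelated protein's shift estimates a. It follows that s(k) is approximately the candidate's shift minus the unrelated protein's shift. Because proteins need not impose equal burdens, two references are preferable.

This leads to the following procedure.

1. Cross tim-Gal4 to UAS-lacZ and UAS-luciferase, matched to the library in background, copy number and, where possible, vector and insertion site.
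2. Put both crosses in every run with the candidates, the outcrossed driver and each outcrossed UAS line. Track about 32 flies per genotype through five days of light-dark and at least four of darkness.
3. Convert each fly's mean day and night distances to (D − N)/(D + N). Keep lighting conditions apart, and examine both distances too.
4. Compare each reference protein with its parents to find the direction and size of a. No universal value exists to borrow, and its mechanism is untested.
5. Use ANOVA with Tukey's test, accounting for run. Retain candidates that differ consistently from both references and their own parents, provided differences among UAS-only lines do not explain the result.
6. Before crediting dephosphorylation, show that a retained enzyme also differs from its catalytic mutant at comparable protein levels. That mutant cannot replace the references, since it may retain binding or residual activity.

A candidate whose shift is matched by the references has shown no evidence of a specific effect, however far it lies from its parents.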